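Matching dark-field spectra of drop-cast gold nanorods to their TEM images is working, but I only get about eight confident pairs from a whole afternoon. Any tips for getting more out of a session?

The biggest gain usually comes from matching whole patterns of rods at once, on a grid sparse enough that nearly every spot is a single particle. I'd guess you lose most pairs to crowding and drying aggregates, then to navigation. Tally why you rejected candidates last time: several rods under one spot means deposition, while uncertain identity means mapping.

Aim for about one rod per 25 to 100 µm² on a carbon/Formvar finder grid. If the rods are in CTAB, spin them down and resuspend in water once or twice, since further washing tends to aggregate them. Put 5 µL on a glow-discharged grid for one to five minutes, wick it off and rinse with water before it dries. Try three dilutions, fivefold apart, and choose by dark-field.

Take a colour image of three or four flat, intact squares near the centre, including their corners, and number each spot as you measure it. Stay away from the bars, which scatter strongly, and skip unusually bright spots. Rotating a polariser is a useful screen because single rods nearly extinguish, although aligned dimers can too. Always collect spectra first, as the electron beam deposits carbon and can shift the resonance.

At the TEM, start with a low-magnification montage of each square. Check for mirroring, fit an affine transform in Fiji's BigWarp using six to ten particles or clusters, and then visit your numbered targets at high magnification. Bringing both normal and mirrored printouts of the map saves a surprising amount of time.

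If you match nearly everything you measure and acquisition is the bottleneck, line up several rods along the slit of an imaging spectrograph, or scan the slit across the square. If TEM time is the limit and you only need approximate dimensions, SEM on marked ITO is easier to navigate, though poorer for tip shape. A few dozen pairs per session is a reasonable target.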